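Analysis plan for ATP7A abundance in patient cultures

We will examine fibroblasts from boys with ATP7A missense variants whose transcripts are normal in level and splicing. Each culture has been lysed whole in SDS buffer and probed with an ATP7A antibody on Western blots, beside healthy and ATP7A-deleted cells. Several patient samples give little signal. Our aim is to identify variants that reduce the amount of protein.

We will interpret weak signal as reduced protein. That reading would be unsafe with immunofluorescence, where a normal amount of ATP7A can fade into background if it leaves the Golgi. Our measurements come from whole-cell lysates, however, so protein from every compartment contributes to the band and dispersal cannot hide it. We will therefore quantify as usual, subtracting background, normalising to total lane protein within the linear range, and expressing each value relative to healthy cells on the same blot. Lines that are reproducibly low will be reported as candidates for instability.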